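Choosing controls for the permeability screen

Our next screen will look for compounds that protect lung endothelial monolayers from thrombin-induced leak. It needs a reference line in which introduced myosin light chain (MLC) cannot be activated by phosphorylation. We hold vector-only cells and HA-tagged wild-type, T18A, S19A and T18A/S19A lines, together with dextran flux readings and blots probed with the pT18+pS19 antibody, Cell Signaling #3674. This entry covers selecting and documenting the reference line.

The natural first move is to pick any mutant with a blank lane and assume that those with bands remain doubly phosphorylated. Both judgments are unsafe. On membranes, #3674 also reacts with S19A that has just the T18 phosphate, while T18A looks blank despite carrying pS19.

1. Lyse each line untreated and about three minutes after thrombin, when di-phosphorylation peaks. Blot for total MLC, for pS19 and with #3674. Anticipate #3674 bands from wild type and S19A, and pS19 bands from wild type and T18A. Only T18A/S19A should be negative with both.
2. Locate endogenous MLC in the vector lane so that you score the right protein. Avoid normalizing to it, as the constructs can lower its abundance.
3. Separate the samples on 10% gels cast with 30 μM Phos-tag and 60 μM MnCl2, which slow MLC according to its phosphorylation. Give the gels 30 minutes in transfer buffer plus 2 mM EDTA and 15 minutes in plain transfer buffer, because manganese hinders transfer.
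4. Probe one membrane per antibody. This is the deciding step: HA-tagged wild type marks zero, one and two phosphates from the bottom up, and the S19A signal should line up with one. Confirm that neither phospho-antibody detects the double mutant.
5. Divide each total-MLC band's density by the sum of the three, and file those fractions. Phospho-antibody intensities cannot supply them, because the forms are detected unequally.
6. Qualify any imaging readout on its own, line by line. This antibody scarcely stains S19A cells and sees only the two-phosphate form in native lysates, so neither test predicts its behavior on mutant blots.
7. Adopt T18A/S19A as the reference, because either single mutant can still support peripheral actin bundling and barrier disruption.

The expected pattern was established only for this antibody in porcine aortic cells. Repeat these checks whenever the antibody, cells or agonist change, since S19A signal may fade if T18 is poorly phosphorylated.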